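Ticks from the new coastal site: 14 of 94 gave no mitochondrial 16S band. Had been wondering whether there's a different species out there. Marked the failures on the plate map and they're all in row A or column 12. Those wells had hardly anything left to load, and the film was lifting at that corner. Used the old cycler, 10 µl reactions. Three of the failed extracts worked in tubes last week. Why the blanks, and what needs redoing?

The blanks are almost certainly from evaporation. They're all on the plate edge, the wells were nearly dry, the film was lifting, and three of those extracts have already worked in tubes. Nothing here suggests a different species, and I only need to repeat the 14.

1. I'll rerun the existing extracts in capped tubes at 20–25 µl, keeping the concentrations and programme the same, with a positive control and a water blank. I'll use another cycler if one is free.
2. The other 80 products can go for sequencing, provided the original negative control was clean. I'll check the remaining edge wells first and add any with too little product to the repeats.
3. If a repeat holds its volume but stays blank, I'll try it diluted 1:10 for inhibition, then re-extract or try COI if necessary.

Before using the old cycler for another plate, I'll check that its lid heats to about 105°C and clamps evenly. Cycling a sealed plate with 10 µl of dyed water per well will show whether fresh film, pressed firmly around the rim, solves it. If that corner still dries out, I'll use strip caps or change machines.

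The sequences will answer the species question, since a different tick could easily give the same size band and be among the 80 that worked.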